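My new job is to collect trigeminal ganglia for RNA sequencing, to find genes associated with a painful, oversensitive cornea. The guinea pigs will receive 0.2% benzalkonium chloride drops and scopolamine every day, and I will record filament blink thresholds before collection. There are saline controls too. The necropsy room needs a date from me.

My first instinct is to book a week or so in, as for mice. But around day 10 I would be sampling animals with injured, nearly numb corneas. That numbness gives way to hypersensitivity by about day 21, despite continued dosing. I'll book day 21, maintain both agents under veterinary monitoring, and collect only once ulcers and edema have largely cleared, dryness persists, and animals blink at longer filaments than controls. The timing comes from one laboratory, so those checks will decide whether I postpone.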